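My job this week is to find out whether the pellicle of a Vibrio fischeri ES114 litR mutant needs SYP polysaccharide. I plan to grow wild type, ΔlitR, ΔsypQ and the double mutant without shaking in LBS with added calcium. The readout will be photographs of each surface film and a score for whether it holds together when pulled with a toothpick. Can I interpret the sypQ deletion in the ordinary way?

When would this deletion mislead me? It does so when nonclumping cells stand in for normal biofilms in a sypA reporter assay. In these conditions, losing LitR about doubles that signal without sypQ and barely moves it with sypQ present.

But I am scoring the pellicle itself. I have no reporter, and removing the polysaccharide is the very thing I want to test. I'll grow the strains side by side as planned. If ΔlitR holds together and the double mutant falls apart, I'll conclude that its cohesion needs SYP.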